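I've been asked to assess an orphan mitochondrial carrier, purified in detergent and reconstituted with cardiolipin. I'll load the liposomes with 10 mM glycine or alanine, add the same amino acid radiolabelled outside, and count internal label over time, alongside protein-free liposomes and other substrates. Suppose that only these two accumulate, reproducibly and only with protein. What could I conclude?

Two similar hits on one protein remind me that some compounds stabilize proteins regardless of substrate. At 10 mM, glycine and alanine can add about 0.5–1°C to a carrier's melting temperature, for unknown reasons, so such shifts need checking on carriers with unrelated substrates.

That error, though, requires stability to be standing in for recognition. I will be counting molecules that have crossed a membrane, and no melting temperature enters the argument. Selective, protein-dependent uptake is direct evidence of transport.

I'll run the assay as planned, subtract the protein-free counts and calculate initial rates. Given that result, I would report that the carrier transports glycine and alanine in liposomes.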